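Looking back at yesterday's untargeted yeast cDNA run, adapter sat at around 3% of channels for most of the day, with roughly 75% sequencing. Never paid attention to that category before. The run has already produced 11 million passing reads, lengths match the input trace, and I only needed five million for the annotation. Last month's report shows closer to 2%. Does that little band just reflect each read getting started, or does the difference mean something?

Yes, that band is essentially reads getting started, and 2% versus 3% is ordinary variation between runs. Every molecule enters the pore adapter first, and MinKNOW labels that brief stretch of signal as adapter before it recognizes the strand. With hundreds of channels working through fairly short cDNAs, a few will always be at that stage. A trace of leftover free adapter lands in the same category.

Slightly shorter molecules, a busier flow cell or a small difference in cleanup could each move it by a percentage point. It would deserve attention if it took up a substantial share of the channels while sequencing occupancy and yield fell. You have 75% sequencing, the expected lengths and more than twice the reads you needed, so I wouldn't change the prep.

If the run is still going, you can stop it and get on with the annotation, using all 11 million reads for better coverage of rare transcripts. Wash the flow cell, add storage buffer and check the pore count before refrigerating it, as it may have enough life for another small job.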